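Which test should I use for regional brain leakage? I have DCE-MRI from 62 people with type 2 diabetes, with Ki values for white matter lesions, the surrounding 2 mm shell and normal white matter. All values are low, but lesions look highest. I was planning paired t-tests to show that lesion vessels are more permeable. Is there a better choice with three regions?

Fit a repeated-measures model twice, once with plasma volume (vp, the Patlak intercept) and once without. Ki approximates permeability times vessel surface, so t-tests on Ki alone cannot tell you which differs.

Clear cerebrospinal fluid from your lesion masks, then extract both parameters from region-averaged curves. Compare vp across regions yourself, as some groups find it raised in lesions and shells and others find it reduced. Plot Ki against vp to check overlap, linearity and similar slopes, then run:

`mmrm(Ki ~ region + us(region | id), data = d)`

`mmrm(Ki ~ region + vp + us(region | id), data = d)`

Publish both sets of contrasts with confidence intervals, plus regional vp and its coefficient. The first model describes leakage per tissue volume. If Ki and vp rise together, the second may show a much smaller gap.

A remaining excess points towards higher permeability without proving it. If the excess disappears, don't declare the barrier intact. Lesions can have fewer, wider vessels, carrying more plasma per unit of wall, so adjusting for vp can erase a real permeability increase. Estimating permeability itself requires dividing Ki by a separate surface estimate.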